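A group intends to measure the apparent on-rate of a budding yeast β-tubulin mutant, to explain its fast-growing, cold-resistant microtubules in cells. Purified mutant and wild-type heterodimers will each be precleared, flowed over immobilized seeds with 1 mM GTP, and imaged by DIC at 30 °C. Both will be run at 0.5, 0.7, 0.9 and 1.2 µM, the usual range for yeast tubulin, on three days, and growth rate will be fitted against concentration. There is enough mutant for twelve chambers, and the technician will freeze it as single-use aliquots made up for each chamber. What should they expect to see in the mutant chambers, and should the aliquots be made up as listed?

The range of 0.5 to 1.2 µM is usual because it suits wild-type yeast tubulin, which at those concentrations elongates from seeds without much nucleation elsewhere. That window belongs to the particular protein. A mutant whose microtubules grow quickly and resist cold may form more stable lattice contacts, lowering both the concentration needed for growth and the concentration at which it assembles spontaneously.

There is therefore a real risk that the mutant chambers will fill with unseeded microtubules, especially at the upper concentrations and possibly at all four. These would obscure the seeded ends and consume free dimer, so the concentration on the horizontal axis would overstate what the ends experience. The fitted line could flatten and give a falsely low on-rate. Preclearing removes existing aggregates but cannot prevent nucleation after warming with GTP, and repeating on three days would simply reproduce the bias.

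This outcome is not certain, since the cellular phenotype could depend on regulatory proteins. Faster growth also need not mean faster association, because slower dimer loss could shift the line upward with little change in slope. Telling those apart requires several concentrations at which the free dimer is known. Four concentrations on three days uses all twelve chambers, so aliquots made up as listed leave nothing spare if the range is wrong. Moving everything lower on a guess could instead leave you with no measurable growth.

I would have the technician freeze the mutant as twelve single-use portions of concentrated stock, to be diluted on the day. Use the first chamber at 0.5 µM and watch for unseeded polymer and slowing growth over a full recording. If either appears, try about 0.2 µM next and build the series below the point where the trouble starts. If the chamber stays clean, count it as data and try 1.2 µM, keeping the original series if that is also clean and lowering its upper end if it is not. The wild-type aliquots can be made up as listed.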